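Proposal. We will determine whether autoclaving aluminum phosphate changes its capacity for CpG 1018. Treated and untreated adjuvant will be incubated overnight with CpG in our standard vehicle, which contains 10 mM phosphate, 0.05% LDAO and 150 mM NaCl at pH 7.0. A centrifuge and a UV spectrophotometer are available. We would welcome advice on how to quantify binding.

Review. Your equipment suggests spinning down the adjuvant and calling whatever is absent from the liquid bound. That defines the target by exclusion, which overcounts whenever something else meets the same definition. In sequencing mixed samples, for instance, reads that don't match the mammalian host get labeled bacterial, though they include host repeats.

Here the intruder would be CpG lost to the vehicle. LDAO at 0.05% can deplete unbound CpG, probably by precipitation, even when neutral saline shows no haze. Aluminum phosphate carries a negative charge and should adsorb little, so you could report similar, respectable capacities for both preparations that mostly reflect detergent.

The evidence across laboratories is inconsistent, so validate depletion in your own hands. Incubate and centrifuge CpG without aluminum, both in full vehicle and in vehicle lacking LDAO. Using matched blanks, calculate mg/mL as A260/(25.6 × path length in cm). Express recovery relative to the detergent-free sample, because the full-vehicle control is exposed to the same loss. If recovery is incomplete, drop the LDAO, as you have no antigen to keep soluble. Fit isotherms only in a buffer that gives complete recovery.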